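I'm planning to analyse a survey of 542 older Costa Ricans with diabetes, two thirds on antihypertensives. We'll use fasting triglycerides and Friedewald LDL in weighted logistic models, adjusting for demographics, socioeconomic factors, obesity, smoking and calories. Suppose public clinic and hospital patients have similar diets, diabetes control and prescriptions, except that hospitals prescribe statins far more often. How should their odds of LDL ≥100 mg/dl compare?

Statins typically lower LDL by roughly 25–45%, enough to move someone from 135 mg/dl to around 100 or below. If your comparison came out wrong despite well-behaved models, I would trace it back to two things those models cannot see.

The first is that LDL is calculated. Friedewald subtracts triglycerides divided by five, which tends to underestimate LDL when triglycerides are high and becomes unreliable above 400 mg/dl. That matters in diabetes, and some antihypertensives, notably thiazides and older beta blockers, raise triglycerides further. However, your groups have similar diets, diabetes control and other prescriptions, so most of the error should be shared. It is usually of the order of 5–15 mg/dl, whereas hiding the statin effect would require a substantial difference in error between settings. Exclude values above 400 mg/dl from the LDL calculation and report how many each setting loses.

The second is what a prescription represents. Hospitals might prescribe more because their patients started with higher LDL, or patients might not take the tablets. As a rough illustration, 40 percentage points more statin use, at 40 mg/dl per user, lowers the group mean by 16 mg/dl. Cancelling that would require hospital patients to have untreated levels about that much higher on average, or very poor adherence. Nothing you describe suggests either, and hospital prescribing often reflects cardiovascular history as much as starting LDL. Some attenuation is plausible, but reversal is unlikely.

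I would expect hospital patients to have lower odds of LDL ≥100 mg/dl, giving a hospital-versus-clinic odds ratio below one. Its size and precision depend on the prescribing gap, the doses and the number in each setting. Leave statin use out of the main model, since it lies on the pathway of interest. Adding it in a second model should move the odds ratio towards one.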